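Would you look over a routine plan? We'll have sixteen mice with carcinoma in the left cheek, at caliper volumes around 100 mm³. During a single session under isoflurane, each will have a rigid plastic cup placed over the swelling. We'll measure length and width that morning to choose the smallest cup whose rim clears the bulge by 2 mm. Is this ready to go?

Your readings will combine tumor with the tissue around it, and a combined total exaggerates any single part. Cell biologists face this when swelling adds to a dividing cell's measured mass, possibly through ion uptake, and passes for biosynthesis. In the mouse cheek, a reading near 100 mm³ may include almost no tumor, which undermines enrollment and fold-change.

That may well be true of your mice. It only causes an error, though, if the number is used as an amount of tumor. Your cup must clear the whole bulge, whatever it is made of, and the outside of that bulge is what calipers measure.

Go ahead as written. Take the longest span, add 2 mm on each side, and pick the smallest cup with at least that inner diameter.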